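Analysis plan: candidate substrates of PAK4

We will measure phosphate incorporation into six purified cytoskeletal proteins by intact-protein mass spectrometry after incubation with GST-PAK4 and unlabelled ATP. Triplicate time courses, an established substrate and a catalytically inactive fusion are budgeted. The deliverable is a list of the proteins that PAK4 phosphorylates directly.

Every candidate will be tested with and without GST on the kinase before it enters the list. We will cleave half of one preparation, remove free tag and protease, mock-treat the other half, and inspect both on a gel. His-tagged PAK4 will provide a third form.

This is necessary because a mass shift cannot reveal whether phosphorylation depended on the tag. A fusion preparation can modify additional proteins reproducibly while both the positive and inactive controls behave perfectly.

All forms will be assayed at matched molarity and reaction time, in the linear range. For each, we will subtract no-enzyme backgrounds and calculate:

R = phosphates added per candidate molecule / phosphates added per established substrate molecule.

Candidates with similar R across forms and no modification by inactive kinase will be listed as direct in vitro substrates. Those that lose their signal after cleavage, while the established substrate retains it, will be classed as dependent on the tagged preparation. Loss of both signals will prompt a fresh purification. Negative calls will state the detection limit, since weak activity could escape this instrument.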